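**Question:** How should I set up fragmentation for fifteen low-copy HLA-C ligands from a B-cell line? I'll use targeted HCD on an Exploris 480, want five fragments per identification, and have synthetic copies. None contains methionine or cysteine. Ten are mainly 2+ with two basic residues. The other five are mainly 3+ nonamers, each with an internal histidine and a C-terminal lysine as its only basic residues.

**Best answer:** People usually warn about sulfur oxidation splitting the signal, but your peptides have no sulfur to oxidize.

What matters is that the panel contains two kinds of candidate. Whenever working ranges differ, a common setting flatters one kind and buries the other. Plant-wall-degrading enzymes show this well: one that rapidly softens leaves at its preferred acidity can appear inert in a shared buffer. Substitute collision energy for acidity, and your 3+ ligands are the ones you could wrongly report missing.

Count Arg, Lys and His wherever they sit, ignoring the N-terminal amine. Those five ions carry one charge more than that count, so their optimum can be in the mid-teens, around half the default. Resist raising it to secure five fragments, because that many can already be strong there. Tune these ions first, infusing them from NCE 4 to 42 in steps of 2, with five randomized scans per setting. Pick the energy that maximizes the fifth most intense fragment, and record your reference spectra at it.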